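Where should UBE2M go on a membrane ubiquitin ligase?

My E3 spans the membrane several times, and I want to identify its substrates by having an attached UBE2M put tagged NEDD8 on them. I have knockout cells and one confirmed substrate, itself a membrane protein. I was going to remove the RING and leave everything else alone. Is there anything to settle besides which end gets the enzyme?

First build a truncation panel and measure transfer. Alongside your design, make RING-free fusions of the smallest cytosolic domain likely to bind substrates or ubiquitin, with and without its neighboring binding region. Native-looking fusions can express yet be nearly dead, while soluble fragments can tag membrane-anchored proteins. In your knockout, keep only those that boost both overall NEDD8 conjugation and modification of your confirmed substrate over unfused E3. This lesson comes from one ligase, and fragments can miss contacts within the bilayer, so test all three.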